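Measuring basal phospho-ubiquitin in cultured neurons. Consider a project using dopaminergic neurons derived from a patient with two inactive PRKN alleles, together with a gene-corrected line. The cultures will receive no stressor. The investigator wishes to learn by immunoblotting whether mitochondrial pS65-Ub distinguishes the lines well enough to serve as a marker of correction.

Most investigators would begin by isolating mitochondria. In untreated parkin-null Drosophila, however, crude fractions miss an accumulation that is conspicuous in whole lysate, possibly through loss of the damaged organelles. A negative result from neuronal fractions therefore deserves checking.

Divide a harvest of each line between enrichment and immediate lysis in cold RIPA containing protease and phosphatase inhibitors. Compare equal protein loads on a shared membrane and exposure. Evaluate the marker in total lysate first, and adopt fractions only if they reproduce a patient-line excess found there.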